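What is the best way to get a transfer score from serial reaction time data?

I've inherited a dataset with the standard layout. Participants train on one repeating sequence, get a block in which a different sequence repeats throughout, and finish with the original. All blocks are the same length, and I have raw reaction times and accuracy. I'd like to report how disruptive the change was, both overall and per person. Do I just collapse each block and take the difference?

The detail that matters is that your transfer sequence repeats. Participants already know the general rules it shares with training, and their predictions can shift towards it within two or three passes. Collapsing the block blends their first disruption with their later improvement. Switching back takes a similar adjustment, so the final block can also make trained performance look slower than it was. Your difference would probably lose something on each side.

Start by choosing an early window before viewing the results. A sensible default is two passes' worth of trials, beginning at trial three if the sequence is second-order. Then get everyone's median correct reaction time per pass, and draw the group curve from the last training block onward.

Keep three quantities apart, using medians throughout:

- **Initial cost is early transfer minus the final passes of training.** This best answers your question. If training shows warm-up or rest effects, substitute the matching early window of the last training block.
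- **Adaptation is (early transfer − late transfer) − (early − late in the last training block).** Use windows of equal length. The second term removes ordinary drift.
- **Recovery is the return block's course back towards baseline.** Discard its first three passes if you need that block to correct for drift.

Give the conventional score as well. Provided the baselines are comparable, the amount by which it falls below initial cost estimates the dilution, whose size in milliseconds is not established. If transfer performance is level throughout, use the conventional score for its precision. Before interpreting anyone's individual value, check split-half reliability.

Treat the windows as provisional, since they derive from limited gaze data. Improvement during transfer may reflect giving up old predictions without learning new ones. Nor does initial cost isolate sequence knowledge, because a change can slow even correctly anticipated responses. Untangling that requires recorded predictions, such as the last fixation before each target.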